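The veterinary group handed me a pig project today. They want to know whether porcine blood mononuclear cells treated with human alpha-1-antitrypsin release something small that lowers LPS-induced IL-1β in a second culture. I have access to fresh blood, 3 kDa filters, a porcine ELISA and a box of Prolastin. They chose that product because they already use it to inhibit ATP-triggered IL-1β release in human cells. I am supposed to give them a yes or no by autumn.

Each reading will come from two steps: the protein meets the first cells, and only small molecules travel on to the second. With human cells, the activity transferred follows the protein's free Cys232 thiol. Prolastin has little, while Zemaira, purified with a reducing step, has plenty. The ATP experience points me the wrong way, because oxidized protein is the active form there. With Prolastin alone, I could get nothing and wrongly blame the species.

So I'll obtain Zemaira too, buffer-exchange both, and measure thiols fluorimetrically. Thiols per molecule equals blank-corrected thiol concentration divided by 77 µM for a 4 mg/ml solution.

I'll treat cells at that dose for 30 minutes without serum, filter, and check filtrate thiols straight away. Fresh cells from each pig will get every filtrate plus 1 µg/ml LPS for six hours before I measure secreted IL-1β. I need untreated-cell, oxidized-protein and cell-free controls as well.

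The human evidence is thin, and pigs may differ. I'll set animal numbers from a porcine pilot with the thiol-rich lot.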